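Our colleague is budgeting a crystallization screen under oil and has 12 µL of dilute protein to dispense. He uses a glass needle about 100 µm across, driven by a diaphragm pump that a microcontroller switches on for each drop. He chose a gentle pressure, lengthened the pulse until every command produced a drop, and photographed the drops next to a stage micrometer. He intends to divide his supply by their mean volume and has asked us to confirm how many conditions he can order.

Most people would turn the pressure down just as he did, since slower flow seems to promise smaller drops. On this injector, that choice could cost him about half his conditions.

Nothing leaves the needle until pressure exceeds 2γ/R, where γ is the interfacial tension and R is the meniscus radius. His motor has to spin up and pressurize the tubing on every shot. A weak drive probably crosses the threshold at an uncertain moment, so a pulse long enough to work every time already delivers a large drop. A strong drive crosses it promptly. He should redo the calibration as follows.

1. Load buffer resembling the protein solution and leave out any restrictor. Steady-flow estimates may suggest that one is needed, but they can greatly overstate brief shots.
2. Select maximum pressure and 10 ms. This is the change that matters most.
3. Photograph replicate drops in oil beside the micrometer and convert each diameter with V = πd³/6.
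4. Hold the pressure and cut the duration in 1–2 ms steps. Once misses appear or scatter climbs sharply, go back to the shortest stable pulse.
5. Try longer pulses to locate the upper limit, then fit volume against duration within the stable range, allowing an intercept.
6. If the needle jets, lower the pressure and repeat the sweep.
7. Recalibrate around the chosen setting with the protein itself, and verify it with fresh drops. A standard deviation near 15% is realistic.

He can then divide the protein remaining after calibration and dead volume by the verified mean. If 10 µL remains, 25 nL drops would cover 400 conditions, whereas 50 nL drops would cover 200.

Those volumes are only planning values, since the evidence is narrow and the mechanism has not been tested directly. Comparing the new photographs with his existing ones will show the real saving before he orders.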